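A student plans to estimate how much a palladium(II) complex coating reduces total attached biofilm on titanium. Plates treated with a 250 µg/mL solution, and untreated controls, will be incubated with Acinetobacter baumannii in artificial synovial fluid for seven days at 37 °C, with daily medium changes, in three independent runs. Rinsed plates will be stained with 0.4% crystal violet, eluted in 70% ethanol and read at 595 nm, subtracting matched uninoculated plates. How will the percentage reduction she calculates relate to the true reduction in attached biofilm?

Let's start with what crystal violet needs. The usual assay uses biofilm on polystyrene, and it relies on a surface that holds little dye, a film that survives rinsing, and a signal roughly proportional to the attached material. Solid titanium is nonporous and tolerates both stain and ethanol, and Acinetobacter generally forms adherent films, so we have a reasonable match.

Our medium does add something, because proteins and negatively charged hyaluronan can deposit on the metal and take up dye. The coating could also bind dye or contribute colour to the eluate. But we subtract matched uninoculated plates, meaning coated blanks for coated plates and bare blanks for bare ones, all given the same seven days in medium. Bacteria may alter that deposit somewhat, but the leftover error would have to be a sizeable fraction of a week-old biofilm's signal to matter. That is unlikely unless growth is very sparse.

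Next we might worry that the dye stains dead cells and matrix as well as live bacteria. That could mislead us badly if we were estimating killing. Here we want total attached biofilm, and dead cells and matrix are part of that quantity, so staining them is appropriate.

Finally, 70% ethanol may leave some dye behind. If it recovers a similar fraction from both sets, that fraction cancels in the ratio. Heavy control biofilms could exceed the reader's linear range and understate the reduction, but we can simply dilute any dark eluates.

So we expect her percentage, calculated as 100 × (1 − blank-corrected treated absorbance divided by blank-corrected control absorbance), to be a fair approximation of the true reduction in attached biomass, with no large built-in bias in either direction. She should report it as a reduction in rinse-resistant biofilm biomass at seven days.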